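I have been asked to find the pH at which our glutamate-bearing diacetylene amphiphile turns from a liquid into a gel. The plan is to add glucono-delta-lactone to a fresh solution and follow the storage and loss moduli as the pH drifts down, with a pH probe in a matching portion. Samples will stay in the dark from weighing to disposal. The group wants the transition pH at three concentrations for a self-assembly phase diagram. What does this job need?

Acid and a diacetylene tail together make me think about curing. With at least one amphiphile of this family, UV polymerization is weaker at pH 5 than at pH 7, and the irradiated PEG composite comes out roughly half as stiff. If I were making a photopolymerized material, I would start with everything at pH 7.

But these samples never see UV. I am measuring noncovalent gelation, so there is no polymer yield to lose, and falling pH is the very variable I need. The ordinary acidification experiment answers the question.

I will start each solution at the same pH, stir in the lactone, and divide it promptly between the rheometer and the pH vial. Both portions need the same temperature and the same clock. I will use a small strain within the linear range, fit a solvent trap, and take the crossover of the storage and loss moduli at a fixed frequency as my working gel point. I am going ahead with the lactone, in triplicate at each concentration.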